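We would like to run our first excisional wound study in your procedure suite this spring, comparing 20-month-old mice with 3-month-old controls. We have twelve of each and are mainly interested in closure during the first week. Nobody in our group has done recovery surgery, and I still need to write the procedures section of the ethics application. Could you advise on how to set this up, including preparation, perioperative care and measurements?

I'd use two unsplinted 6 mm dorsal wounds per mouse, followed to day 7. Splints are better if re-epithelialisation is your main interest, but are harder for beginners. Arrange veterinary input, cadaver practice and supervised first surgeries now.

- For preparation, acclimatise mice for at least a week, screen old animals for tumours and dermatitis, and clip the day before. Match sex and substrain, and mix ages within each session.
- Give buprenorphine at 0.05 to 0.1 mg/kg subcutaneously 30 minutes beforehand, continuing for 48 hours on your vet's schedule. NSAIDs and local anaesthetics can alter early healing, so justify omitting them. Bupivacaine at the wound site can slow closure for days, so it might hide a difference even if both groups get it. The effect varies between settings, so if your vet wants it, first pilot it against saline in extra young mice, all given buprenorphine.
- Induce with 3 to 4% isoflurane and maintain at 1 to 2%, as old mice need less. Provide eye lubricant and a 37°C pad, disinfect the skin and punch through a midline fold.
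- Afterwards, give 0.5 ml warm saline subcutaneously, a heated recovery cage and softened food. Check and weigh daily, specifying humane endpoints such as 15% weight loss, infection or persistent lethargy.
- Photograph with a scale on days 0, 1, 3, 5 and 7, trace blind and average wounds within each mouse. Collect day 7 tissue for histology.

Include the brief anaesthetics for photography and your euthanasia method in the application. Request two or three spare aged mice too, since some may be lost before spring.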